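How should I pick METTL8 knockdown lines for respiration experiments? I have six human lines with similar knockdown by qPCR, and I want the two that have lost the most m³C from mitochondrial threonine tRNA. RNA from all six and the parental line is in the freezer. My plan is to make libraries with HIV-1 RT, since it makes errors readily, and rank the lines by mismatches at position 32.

Settle the enzyme first, because your ranking depends on reads that get past position 32. I would use ProtoScript II. Being generally sloppy does not make HIV-1 RT better at crossing m³C. ProtoScript II, M-MuLV derivative though it is, tends to stall less there and leaves a slightly stronger mismatch signal. RT-1306's talent for m¹A is no reason to choose it either.

Split each adapter-ligated sample into untreated replicates and an AlkB D135S portion. Copy them in the supplied buffer containing 1 mM dNTPs and 10 mM DTT, allowing an hour at 42 °C and then 16 hours at 35 °C. Attach the second adapter to the cDNA.

At position 32, divide non-C calls by coverage. Expect roughly three-quarters in parental RNA, mostly T, and almost none after AlkB. Divide each line's untreated rate by the parental rate, and take the two that are consistently lowest. These are relative values, since absolute occupancy needs calibration.

The enzyme preference is not established for every sequence or buffer. You can check it with an m³C spike-in, counting mutated read-through reads as a share of all arrivals, including stops.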